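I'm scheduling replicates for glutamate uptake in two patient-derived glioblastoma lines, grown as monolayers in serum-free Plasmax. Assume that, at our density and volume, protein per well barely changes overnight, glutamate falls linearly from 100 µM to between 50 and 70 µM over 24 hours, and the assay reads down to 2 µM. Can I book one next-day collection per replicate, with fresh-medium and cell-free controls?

Most people would ask about unequal growth, but your stable protein answers that. The long gap between samples is more interesting, because a process can stop or turn around unseen. In fly larvae, blocking the trafficking protein dynamin loads the gut with fat within hours, yet the droplets have largely gone a day later.

Glioblastoma monolayers can likewise finish their glutamate in about 3 hours and sit near zero for 21, so that a next-day sample measures only the supply. Reports are mixed, which makes the shape of the decline the thing to check. For that error to arise, the curve must flatten before collection. Yours, as specified, stays straight and ends far above the assay's floor, so the endpoint gives the same slope as early samples would.

Book the single collection. Correct the fall for cell-free changes, divide by 24 hours, multiply by the volume in mL, and divide by mg of protein.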